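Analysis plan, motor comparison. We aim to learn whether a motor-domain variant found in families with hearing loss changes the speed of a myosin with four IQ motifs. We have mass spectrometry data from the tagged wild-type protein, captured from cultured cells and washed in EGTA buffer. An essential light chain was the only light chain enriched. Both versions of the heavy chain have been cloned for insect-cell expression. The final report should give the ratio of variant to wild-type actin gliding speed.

A hasty ratio could compare two motors with partly bare lever arms and blame the variant for a difference in light chain loading. Washing favors chains that dissociate slowly. Calmodulin can therefore vanish from an EGTA pulldown even if it fills most sites on the working motor in EGTA. We will settle composition first, giving priority to steps 1 and 3.

1. We will run parallel pulldowns in 1 mM EGTA and 1 mM calcium, each against an IQ-deleted control. Candidates from either will advance, and calmodulin will advance regardless.

2. We will coexpress each heavy chain with the essential chain and calmodulin, and purify with free calmodulin present.

3. We will titrate the chains into EGTA gliding assays singly and together, covering about 0–10 µM calmodulin. Rising curves will be fitted to v = v0 + (vmax − v0)C/(EC50 + C), where C is added concentration, v0 is unsupplemented speed, vmax is the plateau, and EC50 gives half the gain. Rescue suggests vacancies. If calmodulin helps and extra essential chain opposes it, competition is likely, and we will supply that chain only through coexpression.

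4. We will coexpress each IQ motif on a soluble carrier with each candidate. Stoichiometric copurification will identify tight sites, while negatives will remain unassigned.

5. We will cosediment the motors with actin and measure light chain ratios against purified standards of each. The total count will come from complex mass, using gentle gradient crosslinking followed by size exclusion with multiangle light scattering, because albumin-calibrated heavy-chain amounts can mislead.

6. We will check that recruitment in cells requires the IQ motifs, since full speed does not prove native composition.

We will then calculate the speed ratio in EGTA with calmodulin saturating for both proteins. Supplementation will be dropped if both are fully occupied and unresponsive to add-back. The report will note that partners in the inner ear may differ.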